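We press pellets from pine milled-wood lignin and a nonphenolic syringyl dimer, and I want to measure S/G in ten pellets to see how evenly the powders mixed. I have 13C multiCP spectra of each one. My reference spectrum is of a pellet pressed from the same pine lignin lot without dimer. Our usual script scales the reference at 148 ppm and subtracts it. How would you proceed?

Run your usual script. With hardwood samples I would fit peaks, because pine's 153 ppm shoulder probably overstates their G contribution, leaving S/G around half what it should be. Here the reference and the pellets contain identical pine lignin, so the shoulder cancels properly.

Take S from the residual peak near 153 ppm and G from the entire carbon 3 and 4 band of the scaled reference, then compare S/G across pellets. Such measurements have an uneven record between labs, so verify yours on one separately weighed mixture.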